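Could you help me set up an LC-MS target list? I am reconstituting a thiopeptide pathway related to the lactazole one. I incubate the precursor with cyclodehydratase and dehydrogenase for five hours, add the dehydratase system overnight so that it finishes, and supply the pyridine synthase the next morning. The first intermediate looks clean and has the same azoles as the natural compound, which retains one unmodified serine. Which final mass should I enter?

Enter the native mass and at least one water either side, with the lighter product as your leading candidate. Your dehydratase finishes before ring closure is possible, and correct azoles need not shield that last serine.

On your schedule, lactazole loses water from all five free serines and becomes mainly Dha4-lactazole (−18 Da, m/z 692.20 at 2+). It comes out 18 Da heavy when dehydratase and macrocyclase arrive together after the azoles, and native when everything starts together.

1. Count the serines left after azole formation and predict an 18.011 Da loss for each. Consider threonines too, and measure the overnight intermediate.
2. Deduct the leader amide and 18.011 Da from that mass to get the neutral macrocycle.
3. Use 0.1 m/z windows, spaced by 9.005 for 2+ ions. Also extract the leader amide and ±100 m/z around the 4+ precursor.
4. Assign sites by MS/MS, and verify native material against a standard.

Some pathways do work azoles-first, and the evidence here comes from lactazole alone, so run all three schedules on yours.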